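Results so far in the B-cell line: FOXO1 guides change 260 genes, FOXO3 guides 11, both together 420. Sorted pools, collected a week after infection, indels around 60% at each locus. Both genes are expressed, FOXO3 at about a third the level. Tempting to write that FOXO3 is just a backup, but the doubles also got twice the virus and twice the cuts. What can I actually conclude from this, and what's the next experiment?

You can conclude that FOXO1 targeting has the larger effect at day 7. Backup is plausible but unproven. With 60% indels, some in frame, only a minority of cells may be FOXO3 null, which could hide its effects. In dividing pools, an early response can also fade within a week, perhaps through compensation or overgrowth by cells that retain function. This varies between systems, so test it in yours. The extra genes in the doubles could reflect redundancy, extra virus and cutting, or borderline changes crossing your significance cutoff.

First, plot double against FOXO1-only fold changes. Stronger shifts in the same targets favour redundancy, while new p53 or interferon responses suggest cutting or virus, although FOXO and p53 targets overlap.

Then repeat with the dose matched:

- Use dual-guide vectors carrying control/control, FOXO1/control, FOXO3/control and FOXO1/FOXO3, with controls that cut intergenic sites.
- Infect at an MOI around 0.3, with two guide sets and three independent infections.
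- Collect around day 4 as well as day 7.
- Aim for over 80% editing and blot for both proteins at each harvest. Cas9 RNP electroporation is a good fallback if editing stays low.
- Fit an interaction term to test whether FOXO3 loss matters more without FOXO1.

If FOXO3 loss does little alone at both times but enhances FOXO1 loss, and guide-resistant FOXO3 reverses that, you can claim partial redundancy. For now, I'd write that "FOXO1 disruption had the predominant effect at day 7, with a possible contribution from FOXO3."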